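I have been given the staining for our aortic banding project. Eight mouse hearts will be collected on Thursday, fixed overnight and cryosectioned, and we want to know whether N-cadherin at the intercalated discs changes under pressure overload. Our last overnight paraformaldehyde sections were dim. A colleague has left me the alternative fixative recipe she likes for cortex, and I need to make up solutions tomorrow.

Her recipe is glyoxal with acetic acid, which I shouldn't carry over to heart. Even 0.8% acid can cost roughly sixfold in N-cadherin signal-to-noise, leaving me no better off than before, and 9% glyoxal/8% acid also shrinks the muscle. I'll mix 3.75 mL of 40% glyoxal with 46.25 mL PBS, without acid or ethanol, then perfuse and immerse overnight at 4°C. The evidence is thin, so I'll first check peak-to-valley contrast across discs in spare tissue against both 15-minute and overnight paraformaldehyde.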